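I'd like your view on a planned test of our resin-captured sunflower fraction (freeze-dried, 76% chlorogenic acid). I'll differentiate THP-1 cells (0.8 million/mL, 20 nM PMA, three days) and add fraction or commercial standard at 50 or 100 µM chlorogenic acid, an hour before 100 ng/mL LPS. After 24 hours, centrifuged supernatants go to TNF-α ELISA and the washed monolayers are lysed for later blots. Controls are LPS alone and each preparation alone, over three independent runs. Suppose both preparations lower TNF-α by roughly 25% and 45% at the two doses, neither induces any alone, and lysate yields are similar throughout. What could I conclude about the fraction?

I first wonder whether treated wells simply contain fewer living cells than the LPS control. Killing would need to remove something like a quarter to a half of them to explain these reductions. Dead macrophages tend to detach, so that loss should show in lysates from washed monolayers. Similar yields make it unlikely, although subtler stress remains possible.

Then I ask what differs between fraction and standard. At 100 µM, both supply about 35 µg/mL chlorogenic acid, but the fraction adds roughly 11 µg/mL of other material. If that contributed much, I would expect the responses to separate. They match at both doses, so a large contribution would require a coincidental cancellation. Contaminating endotoxin could alter the later LPS response, but the absence of TNF-α with either preparation alone argues against a meaningful amount.

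I would conclude that the fraction dose-dependently reduces LPS-induced TNF-α release from THP-1 macrophages, about as effectively as commercial chlorogenic acid and without evident cell loss. Its chlorogenic acid content is sufficient to account for the effect. That supports anti-inflammatory activity in this cell model, while the mechanism and any benefit in vivo remain open.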